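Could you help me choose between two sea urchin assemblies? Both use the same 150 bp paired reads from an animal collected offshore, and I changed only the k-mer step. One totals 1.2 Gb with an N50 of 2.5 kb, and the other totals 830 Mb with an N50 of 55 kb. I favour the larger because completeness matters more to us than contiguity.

Your assembly gained nearly half its length as it fell apart, although the reads stayed the same. Wild urchins are usually very heterozygous, so that gain probably consists of alleles written out as separate scraps. The larger version may even contain less of the real genome.

Get independent expectations for haploid size and heterozygosity from the raw k-mer spectrum. Then align the reads to each candidate, remove duplicates, call variants, and divide the SNP count by the sequence length. Record depth too, expecting roughly the total mapped bases divided by haploid size.

This comparison should decide your choice. Where alleles have their own contigs, reads divide between them and stop disagreeing, so depth and apparent heterozygosity both drop. For supporting evidence, total each assembly at minimum lengths of 200 bp and 1 kb, and distrust a steep decline.

Keep the 830 Mb version if it fits the k-mer expectations. Still inspect important loci for unusually high depth and SNP density, which suggest that distinct gene copies have merged.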